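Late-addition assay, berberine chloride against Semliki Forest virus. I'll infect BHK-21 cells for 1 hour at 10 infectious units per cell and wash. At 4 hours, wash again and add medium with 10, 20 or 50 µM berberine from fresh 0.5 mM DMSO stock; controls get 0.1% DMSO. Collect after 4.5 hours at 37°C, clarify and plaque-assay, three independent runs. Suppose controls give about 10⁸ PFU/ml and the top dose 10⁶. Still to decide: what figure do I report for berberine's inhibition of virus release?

Let's start with what a plaque count responds to: infectious particles that the cells made, released and left intact in the medium. Going from 10⁸ to 10⁶ PFU/ml is a 99% drop, but anything that harms the cells can produce that, so we need to see what each well receives.

Our stock is 0.5 mM, or 500 µM. Reaching 50 µM takes a tenfold dilution, which leaves 10% DMSO. The 20 and 10 µM wells get 4% and 2%, while the control gets 0.1%. The top dose therefore has a hundred times the control's solvent.

Is that enough to matter? Cells generally tolerate about 0.5%, but 10% adds roughly 1.4 moles per litre of a solute that perturbs membranes, protein synthesis and trafficking. We apply it for 4.5 hours at 37°C, just when the cells should be producing most of their virus. If berberine did nothing at all, we could still see a large fall, plausibly the whole two logs, and even a convincing dose response, because solvent rises with drug. Carryover into the plaque assay is minor by comparison, since we dilute roughly ten-thousandfold to count.

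We also need care with the word release. At 4 hours the cells are still making viral RNA and protein, so reduced synthesis, assembly or particle infectivity would all lower this readout.

So we have no figure to report for berberine from this design. The 99% would belong to berberine plus 10% DMSO, and we cannot separate their contributions. Let's check that 0.5 mM is really the stock concentration, then make a fully dissolved 10 mM stock and bring every well, including controls, to 0.5% DMSO, with viability measured in parallel. We can report the resulting reduction as extracellular infectious yield, and attribute it to release only if viral synthesis and assembly prove to be preserved.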